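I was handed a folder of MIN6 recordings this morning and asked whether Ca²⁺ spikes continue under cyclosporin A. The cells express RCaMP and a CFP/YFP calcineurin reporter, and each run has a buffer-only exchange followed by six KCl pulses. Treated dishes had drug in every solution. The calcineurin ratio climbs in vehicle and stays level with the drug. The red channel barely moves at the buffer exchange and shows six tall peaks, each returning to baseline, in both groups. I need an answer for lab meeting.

I should score the existing RCaMP traces and report that the spikes continue.

I would want more if the drug had flattened the red channel, particularly with a Ca²⁺-dependent reporter still responding. RCaMP binds Ca²⁺ weakly enough to overlook small spikes, and I would then put YC-Nano50 alongside it in sister dishes without the calcineurin reporter. Here the flat trace belongs to calcineurin, as I would expect with cyclosporin A. RCaMP shows all six peaks in both groups, so extra dishes would add nothing to this answer.

I will subtract background, divide each red trace by its starting baseline, and mark the pulse times. A peak will count if it lines up with a pulse, exceeds that cell's buffer response, and falls again on washout. Then I will tabulate the counts by dish and treatment.

My slide will say that Ca²⁺ spikes persist while the calcineurin response is suppressed in the same cells. I will not describe the spikes as identical, since I have only established that they occur.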